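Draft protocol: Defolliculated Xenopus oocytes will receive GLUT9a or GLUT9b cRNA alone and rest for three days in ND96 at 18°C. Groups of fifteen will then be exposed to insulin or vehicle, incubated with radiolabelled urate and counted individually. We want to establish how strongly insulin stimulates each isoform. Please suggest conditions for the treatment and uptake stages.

Comments: The stimulus reaches the introduced protein through machinery belonging to the host. How well such machinery responds can depend on the surrounding solution, so carrying a storage medium into an assay may give a small effect with excellent reproducibility.

That happens when the oocyte's own insulin receptor is used in ND96. Its 2 mM K⁺ is enough to conceal a roughly threefold stimulation of GLUT9a, probably through weaker signalling, and you could wrongly report that only GLUT9b is regulated. Omitting K⁺ reveals the response and reverses the fold ranking, though it also separates the isoforms' baselines.

1. Prepare 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4.
2. Rinse oocytes into this medium, and pretreat for 30 minutes with 50 nM to 1 μM insulin.
3. Measure uptake in the same medium for 60 minutes at 25°C, confirming linearity.
4. Run ND96 in parallel, giving both buffers untreated and water-injected groups.
5. From background-subtracted basal uptake B and stimulated uptake S, report both S/B and S − B, naming the buffer.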